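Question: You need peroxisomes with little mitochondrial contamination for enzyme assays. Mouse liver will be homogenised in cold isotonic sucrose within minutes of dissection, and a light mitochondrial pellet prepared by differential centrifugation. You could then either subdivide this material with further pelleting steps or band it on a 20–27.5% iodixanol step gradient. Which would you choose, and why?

Model answer: Leakage from organelles damaged in storage is not a concern, because the tissue is fresh.

Banding relies on density, and fails when two particles settle at nearly the same level. Peroxisomes and mitochondria can do so when human osteosarcoma lysates are run on 8–18% iodixanol. There, finely stepped pelleting can give more distinct profiles, probably because of size.

This preparation, however, is pre-pelleted mouse liver on a denser gradient, and under those conditions the two organelles are known to separate well. Iodixanol results vary between laboratories for reasons that remain unknown, since tissue, prefractionation and gradient all differ, but here all three match the successful arrangement. Further pelleting would still yield mixtures, which suit profiling better than purification.

I would therefore use the gradient, expecting peroxisomes to band denser than mitochondria. As usual, I would confirm the positions with catalase and a mitochondrial marker, and pool the dense peroxisomal fractions.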